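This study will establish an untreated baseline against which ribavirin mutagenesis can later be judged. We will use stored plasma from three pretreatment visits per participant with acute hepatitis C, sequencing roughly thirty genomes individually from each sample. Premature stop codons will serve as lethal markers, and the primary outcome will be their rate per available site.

We will first screen for host-editing signatures and give affected sites their own rate, merging their repeats only where common descent is supported. Elsewhere, each identical stop at one position will count once per participant across all visits.

The same stop can reappear in several genomes during acute hepatitis C. At this depth it probably represents one mutation, so scoring every copy would raise the baseline and could mask a drug effect. Because merging has not been shown to improve accuracy, we will report both merged and unmerged counts, each divided by all stop-capable sites sequenced.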